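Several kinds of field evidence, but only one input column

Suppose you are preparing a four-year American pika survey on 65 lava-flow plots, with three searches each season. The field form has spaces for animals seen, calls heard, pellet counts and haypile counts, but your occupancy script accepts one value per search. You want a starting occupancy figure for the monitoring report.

Merging the columns hides how much that figure depends on the model. Expect it to be about a quarter lower when each sign has its own true and false detection probabilities than when signs are pooled and all believed. It remains unknown which is more accurate, so change the script to produce estimates under both assumptions.

1. Drop old sign and reduce each column to detected or not detected per search. This removes the poor fit caused by pellet and haypile counts.
2. Keep the signs apart. On average, fresh scat is found over twice as often as calls or fresh haypiles at occupied plots.
3. Grade individual finds. You can take sightings, fresh scat bound in mucus, and fresh scat alongside a fresh haypile as unambiguous, and everything else as ambiguous.
4. Model each record as Bernoulli with probability z·p_s + (1−z)·f_s. Here z is seasonal occupancy, while p_s and f_s are true and false detection for sign s. Hold f_s at zero for unambiguous finds.
5. Test sensitivity by using stricter grades and other priors.
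6. Refit with no false detections, and put both starting estimates in the report.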